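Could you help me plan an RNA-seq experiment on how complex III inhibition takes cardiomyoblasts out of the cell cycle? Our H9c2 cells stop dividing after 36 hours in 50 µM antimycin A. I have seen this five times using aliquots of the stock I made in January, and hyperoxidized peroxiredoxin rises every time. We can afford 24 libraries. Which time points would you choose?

Hold the libraries until you have tested other antimycin lots. One lot can arrest H9c2 cells while others barely slow them, despite similar peroxiredoxin hyperoxidation, so your five repeats may describe only January's stock. Run about three lots from at least two suppliers beside vehicle in each experiment. Count nuclei, measure EdU incorporation and oxygen consumption, and report each lot separately. Choose time points if all lots arrest growth at doses that block respiration. If any permits division while blocking respiration throughout, inhibition alone cannot explain the arrest you would be sequencing.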